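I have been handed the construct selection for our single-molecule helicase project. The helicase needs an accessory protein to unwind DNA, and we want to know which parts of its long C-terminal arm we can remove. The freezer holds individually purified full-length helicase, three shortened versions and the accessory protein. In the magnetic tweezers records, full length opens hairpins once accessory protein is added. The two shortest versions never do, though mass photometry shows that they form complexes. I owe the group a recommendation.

My first thought is to keep the arm, but every helicase in that freezer was made without its partner. If the accessory protein covers an aggregation-prone surface, the short versions may have needed it from birth. Full length could recover because its arm recruits the partner, so its success says little about them. A damaged protein can also still bind. Collecting more traces from these stocks will not resolve this.

What I need most is to co-express each shortened helicase with the accessory protein, and full length too. I will use compatible plasmids and tag the helicase at the N-terminus. After affinity capture, I will gel filter and reject aggregates. If there are several stoichiometries, I will separate them by ion exchange and check their masses by light scattering. A calibrated gel will give me the amounts of both proteins.

The flow cell is very dilute, so complexes could fall apart. I will hold helicase concentration constant and raise free accessory protein until activity levels off. The old stocks get the same force and buffer, with and without saturating partner. Accessory protein alone and a co-expressed ATPase-dead helicase will expose contaminating motors.

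I will divide each initial unwinding rate per enzyme by the full-length value for the same preparation route, counting hairpins that never open as well. Active constructs then get an ATP titration.

Unwinding by both routes means we can drop that segment in vitro. Unwinding only after co-expression means the motor works without it, but probably needs help assembling. No unwinding either way suggests a real requirement, as long as the complex is soluble and unaggregated. If the partner fails to co-purify, I will suspect binding or folding.

The chaperone idea rests on little evidence. I can check it by following scattering during slow heating with zero to two equivalents of partner, which should delay aggregation where an unrelated protein does not. My recommendation will allow for partial rescue and make no claims about cells.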